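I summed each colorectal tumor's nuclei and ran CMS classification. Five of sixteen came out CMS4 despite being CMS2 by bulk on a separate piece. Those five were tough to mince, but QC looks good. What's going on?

Most likely stromal nuclei are pulling those five sums toward CMS4. CMS4 is driven largely by fibroblast genes, and tough mincing suggests desmoplastic tissue, so a fibrous piece of a CMS2 tumor can read as CMS4 with perfect QC. Even from the same piece, summing all nuclei need not recreate bulk, because cell types differ in nuclear recovery and RNA content.

Compare the share of UMIs from fibroblasts (COL1A1, COL1A2, DCN) in those five against the concordant CMS2 tumors. Then downsample their fibroblasts to that level, sum again and reclassify. If they return to CMS2, composition explains it. An adjacent H&E section will distinguish a truly fibrous region from poor release of epithelial nuclei. If it shows plenty of tumor, repeat the prep from thick cryosections, which lyse more evenly.

If fibroblast content is similar, suspect the classifier, which was trained on whole-tissue RNA. Use log CPM, center genes within each platform across the same sixteen tumors, and check the confidence of both calls, since borderline ones flip easily. Real regional differences in the cancer cells become plausible only if the malignant nuclei themselves differ after removing doublets and ambient RNA.

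For a label less dependent on sampling, run CRIS or iCMS on malignant-only pseudobulks, selecting nuclei by markers and inferred copy number. Dropping normal cells does not always improve agreement, so check against the same classifier on your sixteen bulks. Avoid standard CMS on malignant-only profiles, as removing stroma takes away most of what defines CMS4. I'd keep the bulk calls as the CMS labels and report stromal fraction alongside.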